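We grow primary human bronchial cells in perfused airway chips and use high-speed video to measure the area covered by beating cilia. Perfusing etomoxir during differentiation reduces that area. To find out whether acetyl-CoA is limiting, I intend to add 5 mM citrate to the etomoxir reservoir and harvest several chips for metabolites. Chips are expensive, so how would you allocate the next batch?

Give some chips citrate alone, and film them before sacrificing any for metabolites. Citrate or acetate at 5 mM can prevent airway differentiation even at corrected pH, possibly by damping fatty acid oxidation. Cilia could then stay sparse although acetyl-CoA had recovered. Support for this comes from mouse cultures and is thin, so your chips need their own test.

Allocate vehicle, etomoxir, citrate, and the combination across three independent cultures, equalizing pH and sodium. Stain for cilia too, since video misses immotile ones. Citrate-only coverage is about the best the combination could achieve. If it sits near etomoxir coverage, call the rescue uninformative and search for a tolerated dose before measuring acetyl-CoA.

Spend the remaining chips on restricting cytosolic acetyl-CoA without etomoxir. Target SLC25A1 and ATP citrate lyase separately from the start of differentiation, and score once controls ciliate. Reduced ciliation in healthy tissue would fit a shortage. This can happen, but labs report conflicting outcomes. Accept an absent effect only after trying knockdown or BMS-303141 and verifying depletion with a histone acetylation blot.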